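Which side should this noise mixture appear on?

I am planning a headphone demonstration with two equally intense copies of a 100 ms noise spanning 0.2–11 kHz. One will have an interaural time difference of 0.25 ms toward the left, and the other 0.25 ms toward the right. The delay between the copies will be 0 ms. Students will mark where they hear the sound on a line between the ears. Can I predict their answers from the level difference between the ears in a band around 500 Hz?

Best answer: Yes, and you should get a centered image.

A single band can mislead when one broadband copy follows the other by about 0.5–8 ms. The interaural level difference (ILD) then alternates in sign across frequency, and people mostly hear the clearest image on the leading side, even if the chosen band is stronger on the lagging side. Your delay is zero, so neither copy leads and the ordinary calculation works.

1. Write down what each ear receives. The left ear gets the left-pointing copy, followed 0.25 ms later by the right-pointing copy. The right ear gets them in the opposite order. Because the copies have the same waveform and intensity, swapping their order changes nothing, and the two sums are identical.

2. Calculate the gains. With delay D and interaural time difference magnitude T, the gains at frequency f are 2|cos(πf(D+T))| and 2|cos(πf(D−T))|. Setting D to zero reduces both to 2|cos(πfT)|. For 500 Hz and T = 0.00025 s, that is about 1.85 in each ear.

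3. Convert to a level difference. Twenty times the base-ten logarithm of the gain ratio is 0 dB. Any other band will agree. Adding the copies does cut notches at 2, 6 and 10 kHz, but both ears have the same notches, so they color the sound without pulling it sideways.

4. Take the measurement from your sound file. Pass both channels through the same filter centered on 500 Hz, calculate each channel's root-mean-square level in decibels, and subtract one from the other. The difference should be zero.

Identical ear signals also leave no timing difference that could compete with this reading. Go ahead with your 500 Hz band, and predict marks at the middle of the line.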